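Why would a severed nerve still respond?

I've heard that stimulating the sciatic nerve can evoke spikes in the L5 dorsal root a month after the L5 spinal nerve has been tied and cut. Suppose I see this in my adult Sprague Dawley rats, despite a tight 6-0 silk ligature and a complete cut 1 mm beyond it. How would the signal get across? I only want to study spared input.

It travels along regenerated axons. They leave the nerve ventrally, just proximal to your suture, grow around it, and join the sciatic nerve as an initially translucent strand. A tight knot and a complete cut therefore don't keep L5 isolated. Some root filaments respond by two weeks and most by four, with axons reaching the paw at three to four weeks.

Since you want spared input alone, dissect the stump and all regrowth free and cut them again at the original site, which abolishes evoked L5 responses. Do it immediately before you record.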